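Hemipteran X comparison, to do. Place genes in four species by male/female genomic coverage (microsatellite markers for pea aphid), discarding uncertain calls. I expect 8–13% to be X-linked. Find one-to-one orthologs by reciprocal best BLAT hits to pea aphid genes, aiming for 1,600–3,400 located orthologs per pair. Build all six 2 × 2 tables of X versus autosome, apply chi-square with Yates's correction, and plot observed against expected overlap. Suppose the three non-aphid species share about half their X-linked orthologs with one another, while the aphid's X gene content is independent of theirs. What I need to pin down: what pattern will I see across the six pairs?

Under independence, the expected overlap is the number of orthologs multiplied by the two X-linked fractions. For 2,500 orthologs and 10% X linkage, that is 25 genes, whereas sharing half of 250 gives 125. Across the stated ranges, expected counts run from roughly 10 to 57, against roughly 64 to 220 with half shared.

Yates's correction is conservative, but it subtracts only 0.5 from each observed-minus-expected difference. Even the smallest case has an excess of about 54 genes and a corrected chi-square near 300, far above the threshold of 3.84. The correction cannot hide this signal.

Sparse aphid marker placement or mistaken orthologs could dilute a real association. However, errors would need to be pervasive to erase a severalfold excess, and random errors will not create one where gene content is independent.

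The six pairs should therefore split into two groups of three. The non-aphid pairs will show roughly four to six times the expected overlap, with overwhelming significance. The three aphid pairs will lie near the line where observed equals expected, sharing only about 8–13% of their X-linked orthologs, and will usually be non-significant.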